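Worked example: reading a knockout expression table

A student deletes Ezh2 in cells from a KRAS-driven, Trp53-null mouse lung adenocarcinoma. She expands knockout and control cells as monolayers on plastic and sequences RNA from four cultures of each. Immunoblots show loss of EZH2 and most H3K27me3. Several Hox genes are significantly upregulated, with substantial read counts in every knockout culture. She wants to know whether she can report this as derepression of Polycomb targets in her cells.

Expecting Hox induction becomes misleading when cells of this kind grow as tumoroids or tumors. Null tumoroids hold on to H3K27me3 at Hox promoters, and in both settings Hox genes stay off while lineage genes such as Foxp2 respond.

These cells, however, grew as monolayers, where Hox derepression is the expected outcome. The transcripts are well detected, and the blots independently establish the knockout. The student should therefore use the ordinary knockout versus control contrast, report the Hox fold changes with their adjusted p-values, and describe them as Polycomb target derepression in her cultures.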